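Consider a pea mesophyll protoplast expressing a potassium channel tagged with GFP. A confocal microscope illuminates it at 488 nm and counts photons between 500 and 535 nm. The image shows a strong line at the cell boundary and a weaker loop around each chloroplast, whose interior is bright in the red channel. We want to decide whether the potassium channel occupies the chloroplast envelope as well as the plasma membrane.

Each pixel sums its emitters, so its intensity is I = G + A, where G is GFP and A is autofluorescence. Despite chlorophyll's red peak, A can form a green loop. Therefore, neither intensity nor shape determines G.

Separating two unknowns requires further measurements. Record emission across wavelengths λ and fit I(λ) = Gg(λ) + Aa(λ), keeping G and A nonnegative. Here g and a are normalized spectra from plasma membrane GFP and unlabeled chloroplasts. Consider envelope localization only if G at the loop clearly exceeds the value fitted in untransformed cells.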